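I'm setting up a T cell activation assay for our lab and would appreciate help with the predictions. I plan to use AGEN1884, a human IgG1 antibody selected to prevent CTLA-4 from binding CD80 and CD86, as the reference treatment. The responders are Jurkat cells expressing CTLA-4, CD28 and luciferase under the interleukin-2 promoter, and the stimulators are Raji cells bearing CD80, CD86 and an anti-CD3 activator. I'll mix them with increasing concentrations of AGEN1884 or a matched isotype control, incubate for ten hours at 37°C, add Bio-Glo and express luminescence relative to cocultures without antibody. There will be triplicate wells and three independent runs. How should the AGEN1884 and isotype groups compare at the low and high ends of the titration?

Consider what a Jurkat cell meets after mixing. Within minutes it contacts Raji cells and receives a CD3 signal, but its CTLA-4 outcompetes CD28 for CD80 and CD86, limiting costimulation. AGEN1884 binds over a similar period and frees those ligands for CD28. Luciferase then accumulates over hours, so at ten hours the cell should still be viable and reporting activation. Fresh CTLA-4 keeps reaching its surface, but excess antibody remains there to block it.

Could the antibody also bind CD28, which shares the MYPPPY motif? It would need substantial CD28 occupancy to distort the curve. An antibody recognizes a much larger surface than that motif, and with only about 31% identity between the proteins, such binding is unlikely. The IgG1 Fc could mark the cell for killing, but your coculture has no NK cells or macrophages to carry that out.

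At the low end, both groups should sit near 1 relative to untreated cocultures. As concentration rises, AGEN1884 should give a sigmoidal increase in luminescence, plateauing at roughly severalfold above baseline as CTLA-4 becomes saturated. The isotype should stay near 1 throughout, so the groups should separate clearly at the high end.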